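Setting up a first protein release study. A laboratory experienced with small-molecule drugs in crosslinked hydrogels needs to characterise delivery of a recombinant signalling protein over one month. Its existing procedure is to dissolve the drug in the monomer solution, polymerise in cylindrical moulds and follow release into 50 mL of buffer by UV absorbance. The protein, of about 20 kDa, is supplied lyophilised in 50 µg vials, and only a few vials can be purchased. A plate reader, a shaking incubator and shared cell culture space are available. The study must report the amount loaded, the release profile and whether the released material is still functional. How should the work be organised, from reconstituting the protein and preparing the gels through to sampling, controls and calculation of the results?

Scale down to 1 mL, replace UV with ELISA, and load the protein after polymerisation. At tens of µg/mL, radical curing can leave almost none detectably released, probably by damaging it or tethering it to the network.

1. Rehearse handling with lysozyme, but pilot uptake and release with your real protein at its intended concentration, since concentrated stand-ins hide losses. If it is positively charged and your gel is acrylate-based, try 5% w/v 3-sulfopropyl acrylate as a comonomer, which can extend release to weeks. If loading remains poor or release too fast, encapsulate using radical-free chemistry, such as strain-promoted azide-alkyne coupling.
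2. Spin down one vial and reconstitute as directed, typically at 100 µg/mL. Add 0.1% BSA and freeze single-use aliquots at −80 °C.
3. Make sterile, protein-free 50 µL gels, wash and partly dry them, then let each absorb 1 µg in 10 µL overnight at 4 °C. Prepare at least four.
4. Shake gently at 37 °C in low-binding tubes containing 1 mL sterile PBS with 0.1% BSA. Replace it all at 1, 6 and 24 hours, days 2 and 4, then twice weekly. Freeze separate ELISA and bioassay aliquots.
5. Include blank gels and soluble protein incubated alongside, to reveal interference and decay.
6. Calculate loading as input minus protein recovered from the loading tube. Sum concentration times volume across collections, divide by loading, and extract the final gels to check recovery.
7. Test early, middle and late samples on responsive cells against fresh protein in blank gel eluate. Report potency as bioactive concentration divided by ELISA concentration, and keep azide out of all buffers.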